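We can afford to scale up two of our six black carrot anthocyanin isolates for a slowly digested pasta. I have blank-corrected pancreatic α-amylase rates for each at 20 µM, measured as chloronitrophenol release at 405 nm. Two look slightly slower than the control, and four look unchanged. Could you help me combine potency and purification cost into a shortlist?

Your shortlist could discard the best inhibitor. Black carrot isolates can make product release look faster than it is, despite enzyme-free blanks, erasing inhibition of roughly 10–25%.

Retest all six by single-injection calorimetry. Add enzyme to 5 nM in 1 mM substrate (S0), with isolate absent, at 20 µM and at 100 µM. Calculate rate as S0 × power/total heat, and compare initial rates. If inhibition at 20 µM appears only calorimetrically, weigh that ranking against cost.

Evidence across labs is inconsistent, so benchmark your batches against purchased cyanidin-3-glucoside under identical conditions.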